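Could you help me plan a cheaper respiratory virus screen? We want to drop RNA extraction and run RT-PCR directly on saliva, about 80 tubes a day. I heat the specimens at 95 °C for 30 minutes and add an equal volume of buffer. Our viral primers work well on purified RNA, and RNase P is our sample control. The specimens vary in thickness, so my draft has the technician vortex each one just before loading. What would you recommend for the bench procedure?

Remove that last vortex, because resuspended particulates can delay amplification enough to turn a positive into a negative. Mix when you add the buffer, then let each tube stand for five minutes or longer. Load from the supernatant, keeping the tip above the sediment, and never remix between wells.

This has not helped consistently across laboratories, so try both handling methods on individual negative salivas spiked with inactivated virus. Expect occasional misses after settling, even with normal RNase P. If you suspect infection despite a negative result, extract RNA or collect a swab.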